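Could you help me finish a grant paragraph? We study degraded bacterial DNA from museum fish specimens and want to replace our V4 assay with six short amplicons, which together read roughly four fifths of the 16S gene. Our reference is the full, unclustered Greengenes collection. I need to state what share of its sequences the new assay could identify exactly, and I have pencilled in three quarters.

Three quarters would promise nearly double what you are likely to deliver. A single relative differing only in unread positions makes an entry ambiguous, and Greengenes is crowded with such relatives. Write "about two fifths, up from about one fifth with V4", and explain that the remaining groups become much smaller. That estimate depends on primers and database preparation, so verify it before submitting. Amplify every reference computationally, join the bases you would actually read, mark missing regions, and divide the number of amplified entries with unshared patterns by the total number of entries.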